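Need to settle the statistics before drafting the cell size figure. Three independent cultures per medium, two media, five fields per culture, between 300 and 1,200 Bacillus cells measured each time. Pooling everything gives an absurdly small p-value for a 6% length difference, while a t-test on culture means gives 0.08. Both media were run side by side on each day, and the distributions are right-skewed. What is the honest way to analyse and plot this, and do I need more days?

Analyse the cultures as three pairs, matched by day. The pooled p-value is misleading because cells from one culture are not independent replicates of the medium effect.

1. Take the log of each cell length and average within each culture. This handles the skew and gives a geometric mean when back-transformed.
2. Run a paired t-test on those culture values. If your 0.08 came from an unpaired test, pairing may sharpen it by removing day-to-day variation, but commit to it whatever the result.
3. Back-transform the mean difference and its 95% confidence interval, and report the percentage change with n = 3 days. A mixed model with day and culture as random effects should give much the same answer.
4. Draw a SuperPlot, with faint cells or violins behind large culture means, coloured by day and joined in pairs. Put the cell counts in the legend.

If the 6% difference matters to your conclusions, I would add days, since three pairs leave only two degrees of freedom and more cells will barely help. Six days in total gives roughly 80% power if the daily differences have a standard deviation of about four percentage points. Fix the total beforehand, and disclose the extension. If it is a side observation, report the estimate and interval as they stand.

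Harvest at the same low OD and split chains consistently, ideally with a membrane stain, because either can shift Bacillus length by 6%.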